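Cell biologists readily take the YAP S94A mutant to be a gene regulator that has simply lost its partner TEAD. It also associates less well with SRF, however, so a missing response can be pinned on the wrong partner. Depleting TEAD while leaving YAP intact gives a fairer test.

Shuffling a simulated neural network's weights is similarly blunt. Besides erasing learned wiring, it probably destabilises firing, and so exaggerates the wiring's value. A random network with matched excitation and inhibition is a better control. Both remedies find another way to make the intended change while preserving the rest.

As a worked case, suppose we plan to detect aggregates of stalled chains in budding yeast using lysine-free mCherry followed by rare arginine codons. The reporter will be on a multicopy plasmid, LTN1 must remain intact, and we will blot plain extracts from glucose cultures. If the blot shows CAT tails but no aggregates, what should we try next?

The design edits a molecule throughout to abolish a single reaction. Residues that support one activity often support another, so unplanned losses are likely. Lysine replacement stands where the mutation and shuffle stood, and the carrier's stability is what may have gone with it. We might wrongly decide that tailed chains stay soluble. Removing the partner, as with TEAD, is ruled out because Ltn1 must stay, so we need a more tolerant carrier.

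Lysine-free GFP is known to accumulate poorly, possibly through misfolding, and with this stall gives tails without visible aggregates in plain extracts. For mCherry this is only a suspicion. Test it by blotting stop-codon versions with and without lysines, looking for a much weaker lysine-free band. Then move to lysine-free Protein A ZZ followed by a hammerhead ribozyme, which gives conspicuous aggregates. Transfer the whole design, including a lysine-free HA tag and junctions, since the contributions of carrier and stall are unresolved.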